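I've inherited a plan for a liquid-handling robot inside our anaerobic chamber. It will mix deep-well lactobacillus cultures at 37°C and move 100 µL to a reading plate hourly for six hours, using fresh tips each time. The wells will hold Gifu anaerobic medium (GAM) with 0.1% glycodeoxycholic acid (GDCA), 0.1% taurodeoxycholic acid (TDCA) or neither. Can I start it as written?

Fresh tips dispose of my first worry, carryover between wells.

But this method repeats a fixed transfer on material that has hours in which to change. If a liquid grows stiff, a machine may deliver an unrepresentative portion and still log a number. With nobody feeling the pipette resist, I could accept faulty GDCA transfers as a tolerance curve, with an error of unknown sign.

So I won't start yet. GAM cultures with 0.1% GDCA can progressively solidify, while 0.05% allows a six-hour run. The evidence is slight and the cause unknown, so I can only suspect the same in deep wells. I'll reduce GDCA to 0.05% and leave TDCA at 0.1%, where it is usable despite their common core. Then I'll run a full rehearsal, including cell-free wells, and pipette spare wells by hand each hour. If any thicken, I'll lower that dose and rehearse again.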